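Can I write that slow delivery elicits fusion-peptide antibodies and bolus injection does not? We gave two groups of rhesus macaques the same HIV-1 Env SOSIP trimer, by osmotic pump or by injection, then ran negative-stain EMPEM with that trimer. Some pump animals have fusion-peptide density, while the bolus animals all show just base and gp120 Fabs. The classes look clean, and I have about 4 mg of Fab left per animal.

Map every animal on a second, related trimer and combine the two maps before you write that. The immunogen-matched trimer can miss antibodies that are present, and conserved gp41 sites such as the fusion peptide are a particular concern. Agreement among your bolus animals doesn't settle it, because they were all read with the same probe.

A heterologous trimer may expose subdominant antibodies by losing strain-specific binders, or it may fall apart less under antibody binding. Neither explanation has been tested.

1. Pick a stable, native-like trimer the macaques never received. It should conserve your fusion peptide and bind the sera in ELISA. A same-clade trimer with roughly 85% amino acid similarity is a reasonable start, though the optimum is unknown.
2. Split the Fabs from each animal in both groups. In separate tubes, incubate 15 µg of each trimer with 0.5–1 mg Fab overnight, then run size exclusion. Keep conditions identical and particle counts similar.
3. Record epitopes and disassembly for each animal and probe. Everything seen on either trimer counts toward that animal's minimum repertoire. Retain the matched map, since the other can lose apex and other gp120 responses.
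4. Compare pump with bolus on each probe and on the combined list. If bolus animals now show fusion-peptide Fabs, your original contrast may concern dominance or detectability.
5. If a serum neutralizes another strain, map it on that strain's trimer too, and test the assignments with mutant pseudoviruses. The map won't always explain the neutralization.
6. Check the negatives behind your claim by competition or epitope-mutant binding. If the second trimer added epitopes, consider a third.

The evidence is too slim to predict how much you have missed. Repeating the matched complexes will help you tell a probe effect from sampling variation. If the bolus group stays negative, write "not detected with these probes."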